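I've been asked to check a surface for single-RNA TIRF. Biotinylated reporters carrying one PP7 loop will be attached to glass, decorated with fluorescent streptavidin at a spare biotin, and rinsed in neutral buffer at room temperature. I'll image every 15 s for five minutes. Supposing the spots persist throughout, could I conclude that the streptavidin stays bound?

Those are long gaps, and anything that comes and goes within one is invisible. Aquarium water bacteria can look undisturbed soon after antibiotic dosing ends, possibly because water changes remove the evidence.

For that to mislead me, binding must turn over faster than I sample. It does for tandem PP7 coat protein in U2OS cells, where visits last about 3.6 s and newcomers refill the loop.

But my signal comes from streptavidin holding biotin, and under these buffer conditions that complex is known to last hours or longer. Fifteen seconds is a tiny fraction of its life. I'll keep the schedule and read persistent spots as streptavidin that stayed bound.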